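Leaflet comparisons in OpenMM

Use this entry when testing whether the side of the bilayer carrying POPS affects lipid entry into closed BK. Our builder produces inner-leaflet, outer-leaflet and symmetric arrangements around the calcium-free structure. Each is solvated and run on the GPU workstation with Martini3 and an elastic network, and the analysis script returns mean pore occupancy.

1. Measure cavity water first. This model can remain hydrated although atomistic BK usually dewets without calcium.
2. Duplicate every arrangement and empty the duplicate's cavity, since hydration can determine both lipid entry and differences between membranes.
3. Keep it empty with a water-only CustomExternalForce, `0.5*k*max(0,R-r)^2`, defining r as distance from the cavity centre. Tune k and R, starting near 1.1 nm.
4. Weakly restrain both copies' backbones, because the sphere stays fixed.
5. Report wet and dry comparisons separately, because a leaflet effect may vanish on drying. Evidence is limited, so check across replicas.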